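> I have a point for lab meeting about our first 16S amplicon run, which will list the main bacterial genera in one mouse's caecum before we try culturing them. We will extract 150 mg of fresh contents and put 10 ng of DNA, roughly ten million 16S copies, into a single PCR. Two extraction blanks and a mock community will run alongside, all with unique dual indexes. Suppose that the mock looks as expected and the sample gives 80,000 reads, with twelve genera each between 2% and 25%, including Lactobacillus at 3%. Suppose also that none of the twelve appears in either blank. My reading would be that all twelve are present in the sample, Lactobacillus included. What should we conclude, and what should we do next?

Lactobacillus at 3% is the call someone will question, so I'll see whether I can produce it without its being in the sample. It amounts to about 2,400 reads and, roughly, 300,000 of the ten million input copies.

Reagent contamination is the familiar worry, but it dominates when real template is scarce. Reagents typically contribute tens to thousands of copies, and 150 mg of caecal contents is very rich in bacteria. Contamination large enough to supply 3% should also show in the blanks, and none of the twelve does.

Could reads have leaked from the mock, which may well contain Lactobacillus? Unique dual indexes remove most index hopping, and the remainder should be far below 3%. Physical carryover would have to be substantial, and would bring the other mock members along in recognisable proportions. Nothing described suggests that, and the clean blanks count against general splashing.

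A single PCR could give chance jackpots with a handful of templates, but the rarest of these genera starts with something like 200,000 copies. Sequencing errors and chimeras mostly generate rare variants, and are unlikely to invent a whole genus at several percent, especially when the mock comes out properly. Extraction bias, primer bias and 16S copy number can distort the percentages, but my claim is presence. I also know Lactobacillus to be an ordinary resident of the mouse gut, so there is nothing surprising to explain away.

DNA doesn't establish that the cells are alive, and one mouse doesn't represent a colony. Neither limits the stated aim, though, because this is a list for that one sample, and culturing is itself the next test of what will grow.

I'm very confident in the reading. At lab meeting I'll say that, given those results, all twelve genera are present in the sample, Lactobacillus included, and that we should move straight on to culturing with that list as our guide.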